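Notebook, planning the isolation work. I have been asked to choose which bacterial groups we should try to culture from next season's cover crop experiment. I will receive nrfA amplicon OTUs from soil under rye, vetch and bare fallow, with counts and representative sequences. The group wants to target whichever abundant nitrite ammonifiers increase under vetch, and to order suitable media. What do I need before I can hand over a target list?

Choosing media takes names, and plain FunGene lineages leave many abundant responders in farm soil labeled simply Bacteria. My list could end up favoring whichever OTUs happened to be nameable.

So I will assemble nrfA references of established clade, add soil clones within those clades and pad their absent ranks. Every rank gets a prefix, such as `CladeX_Family`, taken from the gene's placement and never inferred from the organism. Then I will run Wang classification in mothur's classify.seqs at 50% bootstrap support, a usable if unoptimized threshold, and record clade plus deepest supported taxon.

Is this sure to work? No. It leaves far fewer such OTUs unclassified in the one agricultural setting where the benefit is known, but the names are not established as more accurate. I also cannot say whether prefixes or closer references deserve the credit. Some OTUs will remain unknown, and those matching only clones will give me no organism to grow.

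I will choose media provisionally for the supported taxa and list clone-only matches separately, as clades to screen our isolates for.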